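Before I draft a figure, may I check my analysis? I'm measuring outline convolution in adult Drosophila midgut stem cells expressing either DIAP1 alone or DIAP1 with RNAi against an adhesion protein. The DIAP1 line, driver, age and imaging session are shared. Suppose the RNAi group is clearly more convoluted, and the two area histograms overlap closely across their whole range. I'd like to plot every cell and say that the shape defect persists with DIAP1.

The overlapping area histograms are the key detail, and with that result your all-cell comparison stands.

Shape becomes hard to interpret when the groups differ in cell size or in whether they carry the inhibitor. At least one DIAP1 line enlarges these stem cells on its own, and bigger cells have more convoluted outlines in either its presence or its absence. A group containing more large cells can then look deformed simply through its size distribution, which is when comparing similarly sized cells helps.

Neither difference applies to you. Both groups express the same DIAP1 line under the same driver, and their areas match throughout the range. The extra convolution therefore cannot be put down to an excess of large cells or to the inhibitor alone, and you have no need for a size cutoff.

Plot convolution for all measured cells, and place the area histograms beside it so readers can see the match. Go ahead and write that the knockdown's shape defect persists under DIAP1 expression.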